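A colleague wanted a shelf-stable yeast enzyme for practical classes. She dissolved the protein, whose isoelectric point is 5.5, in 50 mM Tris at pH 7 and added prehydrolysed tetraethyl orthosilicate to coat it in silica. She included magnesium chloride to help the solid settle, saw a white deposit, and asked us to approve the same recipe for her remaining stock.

The deposit does not justify scaling up. Acidic proteins can give almost no filterable powder in Tris, and magnesium can produce solid while most protein stays behind. She should try 50 mM glycine at pH 7.4, free of Tris and additives, watching the pH. This can capture nearly everything, but it is little tested, so she should run both recipes at 1 mL. After an hour, she should spin, wash with water, and choose by capture, calculated as 1 − (protein mass in supernatant and wash)/(input mass).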